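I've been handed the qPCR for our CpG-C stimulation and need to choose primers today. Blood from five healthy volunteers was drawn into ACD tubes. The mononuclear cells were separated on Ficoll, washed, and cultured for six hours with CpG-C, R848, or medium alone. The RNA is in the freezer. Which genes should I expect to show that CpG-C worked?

My instinct says interferon genes. When would that mislead me? In ACD whole blood at six hours, oligonucleotides such as CpG-C and ORN-8L can give mainly IL-1/NF-κB genes, although the small molecules R837 and R848 still induce interferon. Reports on that are mixed, so I would pilot any move into whole blood.

These wells, though, held washed mononuclear cells, the very preparation in which CpG-C induces interferon. The usual prediction stands. I'll order IFIT1, ISG15, MX1, and RSAD2 primers and compare each stimulated well with that volunteer's medium control.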